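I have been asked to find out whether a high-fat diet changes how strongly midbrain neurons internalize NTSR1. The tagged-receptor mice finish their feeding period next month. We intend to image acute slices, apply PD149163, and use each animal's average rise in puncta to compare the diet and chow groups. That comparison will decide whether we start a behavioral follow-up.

My comparison depends on receptors still being at the surface when I start. Slicing probably liberates endogenous neurotensin and triggers internalization early, so a smaller rise in one group could simply reflect a depleted starting pool.

I will recover and hold both groups' slices in the reversible antagonist SR48692 at 1 μM, withdrawing it only for imaging. After a drug-free baseline, I will give 10 μM PD149163, which acts clearly despite carryover. Since the gain is unquantified, I will first try spare animals' slices with and without protection.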